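What does "no response" mean if you look only once?

The compound Yoda1 draws water out of red cells within minutes in calcium-rich saline. In culture medium, probably owing to its lower calcium, the process needs hours. An investigator who keeps the saline timing sees an apparently inactive drug.

In the bacterium Bacillus subtilis, the energy poison CCCP triggers a stress response promptly, whereas mycophenolic acid, probably by acting indirectly, takes about ten times longer. An early reading misses most of the second response. Both errors come from letting a rapid case decide when observation ends.

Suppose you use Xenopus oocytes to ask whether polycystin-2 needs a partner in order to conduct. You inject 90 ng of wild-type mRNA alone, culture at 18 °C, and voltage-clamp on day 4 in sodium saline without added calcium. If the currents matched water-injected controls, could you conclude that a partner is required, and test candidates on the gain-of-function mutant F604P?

The claim rests on one negative reading at a conventional time. A process still under way gives the same reading as one that cannot happen.

| Role | Red cells | Bacteria | Oocytes |
|---|---|---|---|
| Sets the schedule | Saline | CCCP | Typical channels |
| Arrives late | Medium | Mycophenolic acid | Polycystin-2 |
| False verdict | Inactive drug | Little stress response | Partner required |

The match is one of timing only. Slow surface accumulation may explain the oocyte lag, but is unproven.

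Neither step is justified. Wild-type polycystin-2 expressed alone from 90 ng gives measurable current at day 7, despite giving none detectable at days 3–5. F604P can also misreport a partner's action: polycystin-1 bearing an immunoglobulin kappa signal peptide increases wild-type current but decreases the mutant's inward current. Keep the wild type and the dose, record on day 7 against age-matched controls, and co-inject the dominant-negative mutant D643K at 1:1 in another group, where it should suppress the current.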